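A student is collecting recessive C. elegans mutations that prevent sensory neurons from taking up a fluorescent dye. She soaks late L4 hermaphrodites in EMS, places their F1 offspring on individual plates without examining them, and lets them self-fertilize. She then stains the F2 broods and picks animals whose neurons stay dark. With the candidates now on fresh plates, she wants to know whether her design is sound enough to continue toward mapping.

The phenotype is first scored in the F2, so the induced mutations have already passed through an F1 germline.

**1. When does treating older parents produce candidates that fail to breed true?**

It does so when dominant mutants are chosen by their F1 phenotype. EMS damage may take several divisions to become a mutation. After late exposure, that can happen within the F1 embryo, apparently yielding a mosaic with affected tissues but no mutant gametes. Such screens should start from larvae at about L2.

**2. Should this student start again with younger larvae?**

No, her late L4 parents were appropriate. A mutation confined to an F1's body never reaches the F2 and cannot supply one of her candidates. A homozygous F2 received the allele through both sperm and egg, and carries it in its own germline.

**3. What should she do next?**

She should proceed as usual by restaining each candidate's progeny, keeping one isolate per F1 plate, backcrossing and mapping. A fully penetrant recessive allele should appear in about a quarter of a heterozygote's self-progeny.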